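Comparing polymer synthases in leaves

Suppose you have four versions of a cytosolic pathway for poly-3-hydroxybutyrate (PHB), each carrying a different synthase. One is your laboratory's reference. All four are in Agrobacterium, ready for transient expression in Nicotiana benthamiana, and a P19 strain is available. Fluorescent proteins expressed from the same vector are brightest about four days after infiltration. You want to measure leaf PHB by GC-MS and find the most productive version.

Plan for two infiltrations and a harvest on day 13. Cytosolic PHB builds up slowly and can be undetectable at days 3–5, when reporters are brightest. Sampling then, even to avoid harm to the host, may make all four versions look inactive.

1. On day 0, bring the pathway and P19 strains to the same OD600 (0.5 or 1.0) and mix them equally. Infiltrate mature leaves of four- to five-week-old plants and outline the patches. Allow about ten biological replicates per version, and include pathway-free controls.
2. On day 5, infiltrate every patch again, controls included, with the same mixture made from fresh cultures.
3. On day 13, note any damage, then weigh and freeze about 100 mg per sample.
4. Grind the tissue and wash it once in methanol and twice in ethanol, for one hour at 55°C each time.
5. Add 0.5 mL chloroform, 1.7 mL ethanol, 0.2 mL hydrochloric acid and methyl 3-hydroxyvalerate as internal standard. Heat at 100°C for four hours.
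6. Add 4 mL of 0.9 M sodium chloride, then silylate a portion of the lower phase.
7. By GC-MS, monitor m/z 189 for the PHB derivative and 203 for the standard. Calibrate their ratio against pure PHB.

Rank the versions only if the reference exceeds both the controls and the quantification limit. A blank day-13 immunoblot does not disqualify a version, because polymer can remain after the enzymes have faded. Likewise, a higher yield may reflect a more stable synthase as well as better catalysis.

This schedule is workable but has not been optimized, and the separate contributions of the second infiltration and the longer wait are unknown. Keep both unless a pilot shows that you can measure polymer with less. The timing need not carry over to plastid-targeted pathways or other products.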